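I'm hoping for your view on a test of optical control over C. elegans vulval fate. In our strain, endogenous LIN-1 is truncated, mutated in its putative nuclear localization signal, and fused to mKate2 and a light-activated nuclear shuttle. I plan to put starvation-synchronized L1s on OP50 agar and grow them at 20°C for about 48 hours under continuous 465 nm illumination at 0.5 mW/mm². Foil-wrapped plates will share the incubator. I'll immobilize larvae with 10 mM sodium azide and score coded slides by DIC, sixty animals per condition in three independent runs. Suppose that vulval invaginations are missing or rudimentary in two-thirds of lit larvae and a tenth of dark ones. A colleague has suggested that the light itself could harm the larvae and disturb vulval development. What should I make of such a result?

Let's start with the dose. Our 0.5 mW/mm² is 50 mW/cm², which over 48 hours comes to roughly 8,600 J/cm². That is several times the blue intensity of full sunlight, delivered without a break to transparent larvae. Blue light causes oxidative stress and avoidance in C. elegans and can disrupt feeding and growth. It can also warm the plates, while foil shields our controls from both effects.

How much harm would we need? The invagination develops around the start of L4, and we are scoring at a fixed time. Larvae delayed by roughly ten to fifteen hours would still be in L3 or early L4, with absent or rudimentary invaginations despite normal cell fates. At this dose, that much delay, or outright arrest, is quite likely. Azide is applied too late and too evenly to explain the difference.

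The intended mechanism is plausible, since nuclear LIN-1 represses vulval fate, and the dark defects could reflect leaky activity. But our comparison changes LIN-1 localization and light stress together.

So our colleague's concern holds: we should expect light toxicity to explain much or all of the excess, and cannot claim optical control from it. We should illuminate wild-type animals, and ideally a light-insensitive version of the fusion, alongside our strain while measuring agar temperature. We can try roughly 10 to 100 times less light, or pulses, around late L2 and L3, confirming nuclear entry by mKate2. Then we score induced cells in animals staged as L4 by gonad morphology. Defects confined to the lit, switchable strain would be convincing.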